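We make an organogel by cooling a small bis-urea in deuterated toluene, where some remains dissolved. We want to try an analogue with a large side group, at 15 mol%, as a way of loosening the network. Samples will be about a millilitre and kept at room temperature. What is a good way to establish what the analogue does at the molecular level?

Best answer: Your target is a reversible assembly, and your intended blocker resembles its subunits. Unlike a receptor with a countable set of pockets, such a structure can simply extend to accommodate the intruder. Tests designed around competition may then give the expected signal for the wrong reason.

The tempting test here is saturation transfer difference (STD) NMR. In an amino acid hydrogel, gelator STD can go down with stiffening, softening or neither, and even a bulky, exchanging additive can be incorporated, probably slowing gelator release. Whether your organogel does likewise needs checking, or you might credit the analogue with breaking fibres that it helps to build.

Interpret STD only after locating both compounds. When intensities stop changing, integrate fully relaxed proton spectra against a coaxial standard to obtain dissolved gelator, and compare with an analogue-free gel of equal gelator content. Then look for rigid analogue by carbon-13 cross-polarisation magic angle spinning in a sealed rotor, with the solvent retained. Broad analogue peaks plus analogue STD would favour co-assembly. More dissolved gelator would point towards loosening, which rheology should then confirm.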